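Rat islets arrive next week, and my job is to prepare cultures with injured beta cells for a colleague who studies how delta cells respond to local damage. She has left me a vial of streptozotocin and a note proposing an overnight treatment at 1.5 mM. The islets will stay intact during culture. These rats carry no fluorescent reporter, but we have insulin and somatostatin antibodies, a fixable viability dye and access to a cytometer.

Her experiment needs living delta cells, and I cannot promise those just because the drug enters through GLUT2. In intact mouse islets, 16 hours near 1 mM tends to remove beta cells selectively, whereas 1.5 mM kills practically everything. Those figures have limited support and set no threshold for rats. I have to locate our own window, if there is one.

1. I will let the islets recover for 24–48 hours, then allocate 70–100 to each condition, keeping glucose and serum constant.
2. I will dissolve the drug immediately before use and apply vehicle, 0.25, 0.5, 1.0 or 1.5 mM for 16 hours. An extra top-dose dish will get 10 micromolar olaparib from three hours beforehand onward. Protection is expected in mouse islets, and seeing it here would argue against rough handling as the cause of death.
3. I will photograph each dish to record any disintegration.
4. I will disperse the islets with trypsin and combine them with their saved medium, so that shed dead cells are counted.
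5. I will apply the viability dye, checking that it exceeds beta-cell autofluorescence, then fix, permeabilize, stain for both hormones and add counting beads.
6. After gating out debris, I will tally viable beta cells, viable non-beta cells and all dead cells, noting the viable delta subset. I will not trust markers on dead cells.
7. For each type, survival equals its viable percentage of all cells after treatment divided by that percentage in vehicle. The denominator must include the dead, or survivors could look plentiful in a ruined culture. The beads will tell me whether recovery was similar.
8. I will pick a concentration that depresses beta survival while non-beta and delta survival remain about one, and confirm it in another isolation. If they fall together, I will go lower.

Switching to cytokines would require the same check, because they also kill non-beta cells.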